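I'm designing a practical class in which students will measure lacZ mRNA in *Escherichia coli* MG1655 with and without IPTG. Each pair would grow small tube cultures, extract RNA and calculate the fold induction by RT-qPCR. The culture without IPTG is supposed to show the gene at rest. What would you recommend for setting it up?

Start with glass tubes, because omitting a known inducer doesn't always secure a low baseline. In *Rhodococcus equi*, some plastic tubes activate vapA at a normally noninducing 30°C, with potent polypropylene lots giving roughly 70 times the mRNA found in glass. Whether anything similar applies to *E. coli* is unsettled.

Before class, share one starter among three glass tubes and three from your disposable lot, all without IPTG, and add an induced glass control. Measure lacZ mRNA. If the uninduced sets agree, hand out the disposables and keep one glass reference per session.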